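You might think that two yeast cultures at steady state are interchangeable. But hold a protein-producing yeast longer in slow continuous culture, and after a shift to near-zero growth it can need more sugar for maintenance and survive less well. The reason is unknown. The general point is that passing the same entry test doesn't give cells the same past.

Now take that to the animal house.

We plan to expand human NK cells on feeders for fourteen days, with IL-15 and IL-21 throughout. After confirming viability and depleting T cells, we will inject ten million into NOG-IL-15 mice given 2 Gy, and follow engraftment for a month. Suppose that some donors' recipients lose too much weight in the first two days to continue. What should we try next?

Notice that we certify the cells at the door and ignore the preceding days, whose effects may persist. Our viability count is like the yeast's steady state, and our expansion is its holding period. NK cells straight from expansion can cause acute, donor-dependent weight loss, probably through lingering activation. More T-cell depletion addresses a later disease, and dropping those donors would bias our sample.

With yeast you limit the wait. Here you change the medium. Wash on day twelve and withhold all cytokines, including IL-15, until day fourteen. This can prevent the loss without reducing engraftment. Our radiation dose is probably too high as well, so give 0.9 Gy on day ten. Results differ between laboratories, so pilot every donor, with unrested cells and irradiation-only controls, and weigh daily. If the cells still cause losses, extend the rest toward four days, provided viability holds.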